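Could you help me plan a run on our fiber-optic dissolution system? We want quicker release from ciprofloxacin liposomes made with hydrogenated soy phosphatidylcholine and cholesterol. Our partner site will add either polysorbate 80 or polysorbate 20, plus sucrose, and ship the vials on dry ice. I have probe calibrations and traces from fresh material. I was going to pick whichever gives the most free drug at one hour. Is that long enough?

Your one-hour reading will combine drug spilled during freeze-thaw with drug released afterward. Dry ice will freeze the vials and crystallize the enclosed ciprofloxacin, so expect that portion to emerge roughly half as fast as from fresh material. Request polysorbate 20, since polysorbate 80 agglomerates on freezing even with sucrose, but expect mainly a bigger burst. Test-freeze first and reject vials with deposits or increasing cloudiness. Measure percent free drug at zero and thirty minutes, then compare 100 × (R30 − R0)/(100 − R0) against unfrozen and surfactant-free frozen controls. For sustained acceleration, avoid freezing.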